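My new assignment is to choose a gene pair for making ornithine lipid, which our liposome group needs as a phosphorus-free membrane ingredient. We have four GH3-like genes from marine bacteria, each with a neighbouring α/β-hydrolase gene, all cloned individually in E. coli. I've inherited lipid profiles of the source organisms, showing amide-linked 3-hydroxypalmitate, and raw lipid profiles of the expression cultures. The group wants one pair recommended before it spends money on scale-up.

The recommendation depends on knowing which GH3-like proteins work, and I can't rank them from the culture profiles. Living E. coli can carry an active one and show no product. Perhaps it has too little free fatty acid, although that isn't established, and anything I feed may just become acyl-CoA. I'll screen lysates first and supply the substrates myself.

Our target needs the hydroxy chain, yet testing only that acid could hide activity that palmitate would reveal clearly. Every candidate gets both.

I need extracts at roughly 1.5 mg/mL protein, with empty vector alongside. Each acid (10 µL, 200 mM) is dried separately with Triton X-100 (100 µL, 0.1%), resuspended in Tris and sonicated for 20 minutes. The finished 200 µL mixture also holds 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine, provisionally 1 mM since that level is untested.

I'll allow 30–60 minutes at 30°C, stop with 500 µL methanol plus 250 µL chloroform, complete the Bligh–Dyer separation and pool replicate organic layers. Adding the substrate masses and subtracting 18.011 gives my neutral targets. In positive-mode LC-MS, that means 371.327 from palmitate and 387.322 from hydroxypalmitate. Host enzymes may acylate the latter again, so I'll check for diacylated species.

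Candidates advance if their product is absent with empty vector and falls sharply on leaving out ATP, magnesium or fatty acid. Only one enzyme underlies these expectations, so I'll also compare chain lengths and amino acids.

Then I can choose the pair. I'll mix each hit with its hydrolase lysate and the hydroxy acid, and favour pairs that make mature lipid their main product. A native deletion would add confirmation where practical. My recommendation must say that success in lysate doesn't guarantee production in a fermenter.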